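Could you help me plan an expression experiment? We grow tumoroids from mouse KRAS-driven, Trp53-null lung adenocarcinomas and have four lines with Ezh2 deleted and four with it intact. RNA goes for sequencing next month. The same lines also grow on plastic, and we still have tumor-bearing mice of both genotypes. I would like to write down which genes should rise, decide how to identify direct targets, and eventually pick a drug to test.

Deleting Ezh2 removes H3K27me3 unevenly, and the genes that respond depend on how the cells are grown. Null lung tumoroids lose most peaks but keep the mark at Hox, Sox and Nkx promoters. The familiar Hox induction occurs in monolayers, so it would make a misleading positive control for you.

1. Predict silent Hox clusters in tumoroids of both genotypes. Expect the response among lung-lineage genes that lose the mark, such as Foxp2. This expectation matters most, because it determines whether you mistake a good experiment for a failure.

2. Sequence monolayers and freshly sorted tumor cells too, and measure their S-phase fractions alongside the tumoroids. Compare null with wild type separately in each system. Signatures can move in opposite directions and cancel when pooled.

3. Read the Hox counts before filtering. Report genes at background as unexpressed, and ignore their fold changes.

4. Establish deletion by blotting for EZH2 and global H3K27me3.

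5. Map H3K27me3 in tumoroids of both genotypes. Take genes upregulated in both tumoroids and sorted tumors, with log fold change above 0.5 and FDR below 0.05, and keep those whose peaks vanish or fall at least twofold. Expression alone will include many indirect effects.

6. Restore EZH2 in null lines. A methylation-dependent target should be repressed by the wild-type enzyme but not by a catalytically inactive mutant.

7. Test drugs in 3D and in mice, matching treatment durations where possible. Monolayers may miss a vulnerability such as increased BET inhibitor sensitivity.

The Hox prediction rests on one mouse model, and medium may contribute along with geometry. Slower division might let EZH1 maintain the remaining sites, but that is unproven. Recheck counts and peaks if you change tissue, delete Eed or Suz12, or use an EZH2 inhibitor, which can remove more peaks than deletion does.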